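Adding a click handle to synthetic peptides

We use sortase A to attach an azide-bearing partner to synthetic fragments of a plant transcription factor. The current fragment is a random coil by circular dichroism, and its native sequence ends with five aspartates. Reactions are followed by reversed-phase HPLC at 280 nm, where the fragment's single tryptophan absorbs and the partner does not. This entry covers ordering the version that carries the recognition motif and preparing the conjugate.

1. Examine the last five native positions before ordering. A random coil can still be a poor substrate when acidic residues, like these aspartates, adjoin the motif.
2. Order the peptide with one glycine ahead of the motif, as well as the standard one after it. This separation matters most. Substitute a ten-residue glycine-serine spacer when finishing in tens of minutes justifies a less native product.
3. Incubate a small portion at room temperature, quenching samples half-hourly for four hours, because the minimal spacer usually needs hours.
4. Include the azide partner at its preparative concentration, since a large excess of triglycine could give an optimistic schedule.
5. Identify the HPLC peaks by mass, then divide product area by the combined product, substrate and hydrolysis areas. Each species retains the tryptophan, making the areas comparable. End the preparation when product reaches a plateau.
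6. Compare conjugate and native fragment spectroscopically, because added residues could alter conformation.

Few acidic sequences have been examined. To check the benefit for yours, run a spacer-free peptide alongside it.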